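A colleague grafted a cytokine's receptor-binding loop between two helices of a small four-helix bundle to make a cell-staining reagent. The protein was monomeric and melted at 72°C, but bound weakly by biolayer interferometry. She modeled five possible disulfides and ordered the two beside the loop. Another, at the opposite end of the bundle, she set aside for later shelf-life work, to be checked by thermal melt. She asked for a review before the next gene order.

Weak binding from a stable bundle can arise when its helices are folded but shifted or splayed, holding the loop in the wrong shape. In a simple model, apparent KD = intrinsic KD / f, where f is the binding-competent fraction. Neither melting nor size exclusion measures f.

The shelved disulfide therefore belongs in the binding experiment. Helices are stiff, so tying their far ends could reposition the loop. Such a bond can improve affinity more than tenfold and beat those beside the graft.

She should order a scaffold-only pair joining the far ends of the two loop-bearing helices, keep one junction pair, and include one linking the loop to another helix. Each needs Cβ atoms about 3.5–4.5 Å apart and χ3 near ±90°, and must spare contact and loop-shaping residues.

She should then scout every variant beside the parent from 5 nM to 50 µM, refine with twofold dilutions around each KD, exclude covalent dimers, and choose by affinity and off-rate. Evidence for distant sites is limited, so her own titrations must decide.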